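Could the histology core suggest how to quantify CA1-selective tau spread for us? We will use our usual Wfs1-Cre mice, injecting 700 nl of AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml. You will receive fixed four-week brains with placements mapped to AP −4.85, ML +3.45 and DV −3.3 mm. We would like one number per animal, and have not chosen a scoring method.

When a single driver stands for a pathway, we consider whether it is being used somewhere that other cells might share it. For Wfs1-Cre, that concern arises ventrally: at DV −3.7 mm, tau shifts toward the dentate gyrus, possibly because stellate cells are included. Your placements are at the dorsal site, with the vector, dose and interval known to give CA1-selective spread, so routine scoring will do.

We will cut serial sagittal sections from about 0.9 to 3.2 mm lateral and count somata with at least twice the human tau signal of negative neurons in the same image. Dividing by subfield area gives densities. Your number for each animal will be CA1 density minus dentate density, which should be positive.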